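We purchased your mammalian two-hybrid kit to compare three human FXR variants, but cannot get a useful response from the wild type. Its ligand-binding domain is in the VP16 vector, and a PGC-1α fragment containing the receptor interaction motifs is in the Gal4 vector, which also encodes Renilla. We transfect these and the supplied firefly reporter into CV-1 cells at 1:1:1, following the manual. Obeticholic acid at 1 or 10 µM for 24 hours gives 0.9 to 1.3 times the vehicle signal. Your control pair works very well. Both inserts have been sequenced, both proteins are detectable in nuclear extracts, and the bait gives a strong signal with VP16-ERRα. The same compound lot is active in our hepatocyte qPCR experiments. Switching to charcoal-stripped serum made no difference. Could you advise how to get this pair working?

Our first suggestion is to cotransfect RXRα. Although Gal4 supplies the DNA binding, FXR can need its heterodimer partner to recruit PGC-1α, even with a potent agonist. RXR probably stabilizes coactivator binding, and CV-1 cells may supply too little for the overexpressed fusion. ERRα needs no RXR, so that control would still work.

1. Add unfused, full-length human RXRα. For a 24-well plate, start with 100 ng each of bait, prey and reporter, plus 0, 25, 50 or 100 ng RXRα, balancing total DNA with empty vector. Treat each mix with vehicle or 1 and 10 µM obeticholic acid for 24 hours in stripped serum. Compare each with its own vehicle, since RXRα may shift the baseline.

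2. Include empty VP16 with and without RXRα, because PGC-1α fragments retaining the N-terminal activation domain can mask a modest response. If the bait alone is high, trim it to roughly residues 100 to 200. If the vehicle signal is high only with FXR, suspect ligand-independent binding and reduce both fusions fivefold.

3. Test a Gal4 fusion of the SRC-1 receptor interaction domain alongside, if available. If only SRC-1 responds even with RXRα added, that points to the PGC-1α pairing, so try full-length FXR, which supplies contacts outside the ligand-binding domain.

If neither bait responds, swap to Gal4-FXR with VP16-PGC-1α. Gal4-FXR should respond to agonist by itself, confirming that the domain works, and recruitment is the increase above that signal.

Once the wild type responds, keep RXRα constant at the lowest dose that works reliably and compare full dose curves, checking that the variants express similarly. If a variant loses signal, check its dimerization separately using Gal4-RXRα with VP16-FXR.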